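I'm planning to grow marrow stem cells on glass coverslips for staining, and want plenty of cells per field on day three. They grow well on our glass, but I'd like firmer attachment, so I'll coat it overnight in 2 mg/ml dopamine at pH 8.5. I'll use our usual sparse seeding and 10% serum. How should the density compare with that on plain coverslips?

You are improving an early step that already works, while your goal depends on days of subsequent growth. In that position there are few extra cells to capture, whereas even a modest fall in growth rate compounds. Your coverslips could look promising on the first evening and sparse at fixation, which you might mistake for poisoning.

Be prepared for fewer cells. Polydopamine alone can boost attachment while slowing division through contact, and serum doesn't prevent this. Viability signal runs higher for roughly 12 hours, then lower across 24–72 hours, with activity per cell preserved. The explanation is unknown, and other labs report mixed outcomes.

Check first by counting nuclei on both surfaces at 6, 24, 48 and 72 hours, with EdU to assess division. If a gap appears, use its size to adjust seeding, or keep plain glass.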